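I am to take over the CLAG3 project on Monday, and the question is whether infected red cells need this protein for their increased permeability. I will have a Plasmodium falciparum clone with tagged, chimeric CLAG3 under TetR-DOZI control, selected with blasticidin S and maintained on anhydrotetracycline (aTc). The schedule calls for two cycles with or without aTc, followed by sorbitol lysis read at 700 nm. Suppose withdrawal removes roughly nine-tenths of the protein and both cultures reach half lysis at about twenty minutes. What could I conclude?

I could not say whether twenty minutes is normal, because both numbers would come from the same engineered clone. A CLAG3 line like this can have impaired transport on aTc and show no detectable change on withdrawal, even though a complete knockout can remove about two-thirds of permeability. Healthy smears would not settle it. The most useful thing I can do on Monday is thaw the unmodified parent.

First, I will set up four flasks, with parent and clone each grown with and without 2 μM aTc.

Second, I will match their stages and follow lysis in 280 mM sorbitol with no inhibitor, in at least three independent trials. My measure will be 1 divided by the half-time, kept in absolute units.

Third, I will compare each clone arm with the parent before looking at the difference between arms. If aTc affects the parent, I will change the dose or correct for it.

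Fourth, if the clone is low on aTc, I will blot it beside the parent with an antibody to native CLAG3. Translation might be incompletely rescued, but the chimera could also work poorly, blasticidin S could have lingering effects, or this clone could be odd. I want a second clone or a tag-only line before I blame protein amount. I will not count on 4 μM aTc, since the little evidence available, from one clone, suggests toxicity and no recovery of transport.

Fifth, if withdrawal does nothing detectable, I must allow that the last tenth of the protein may suffice. A knockout in the same background would be a workable next test, though it means making another line. I will also check the other clag transcripts in case they compensate.

If the clone on aTc matches the parent within a margin I set in advance, it becomes my reference. If both arms are equally low, I will write that the line is impaired and that depletion had no detectable further effect, and I will not call CLAG3 dispensable.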